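**Study guide: what is in the negative fraction?**

Finding no T3 hormone in the medium, a hurried reader would decide that young brain organoids cannot make it from T4. They do have the enzyme, as assays of disrupted tissue show. To appear in the medium, the product must also survive and leave, and the cells possibly retain or destroy it.

An empty image misleads similarly in the mouse olfactory bulb. Mitral neurons can be genetically tagged yet barely displayed by a particular fluorescent reporter, possibly through silencing. Their whole pathway seems missing until another reporter is used.

In each case, the negatives include positives that failed a second requirement.

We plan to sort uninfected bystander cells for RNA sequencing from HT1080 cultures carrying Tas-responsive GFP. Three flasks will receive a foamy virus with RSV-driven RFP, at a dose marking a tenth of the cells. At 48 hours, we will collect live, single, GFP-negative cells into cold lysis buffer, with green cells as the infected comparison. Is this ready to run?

| Case | Event | Signal | Additional need |
|---|---|---|---|
| Organoid | Conversion | T3 in medium | Survival and export |
| Bulb | Tagging | Visible axons | Reporter expression |
| Sort | Infection | GFP | Tas from a weak promoter |

The last row predicts that infected cells will contaminate the bystander tube, where their transcripts could be mistaken for responses in uninfected neighbours.

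The scale is particular to this system: only about 10% of red cells are green at two days. The proposed gate therefore calls nine in ten marked cells uninfected. Linking RFP to Tas would make this silent or defective majority invisible in both channels.

Keep the constitutive marker and sort double-negative, red-only and double-positive cells separately, using double negatives as the best available bystanders. Pilot the fractions, budgeting a million cells per 10,000 double positives before sorting losses. Recalculate for any treatment that inhibits the internal promoter, since it will shift cells into the red-only gate.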